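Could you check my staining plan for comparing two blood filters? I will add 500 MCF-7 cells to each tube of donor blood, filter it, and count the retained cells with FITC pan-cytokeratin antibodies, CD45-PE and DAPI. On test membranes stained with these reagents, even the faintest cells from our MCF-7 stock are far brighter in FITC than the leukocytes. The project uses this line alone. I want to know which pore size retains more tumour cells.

Your panel is suitable. Directly labelled cocktails undercount when cells contain too little cytokeratin to rise above background, and that calls for unlabelled primaries with a bright secondary. Your faintest cells already stand well clear, and you have no other targets, so amplification should add little.

Stain both filters as planned, using identical exposures and a threshold checked against unspiked blood. Count nucleated, cytokeratin-positive, CD45-negative cells in replicate tubes, and compare percentage recovery, calculated as 100 × detected / 500. Report the result as applying to MCF-7.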